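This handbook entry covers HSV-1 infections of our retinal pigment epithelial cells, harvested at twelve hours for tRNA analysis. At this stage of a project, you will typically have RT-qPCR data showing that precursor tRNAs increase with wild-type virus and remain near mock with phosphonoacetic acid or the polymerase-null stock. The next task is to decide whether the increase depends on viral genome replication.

Every polymerase block also lowers total viral RNA, which alone might erase induction.

1. Run our ICP4 mutant alongside, because it transcribes abundantly without replicating.
2. Spike equal amounts of total RNA before ribosomal depletion, confirming steady rRNA. Compare (viral reads / spike-in reads) × 1,000,000 across all conditions, because host shutoff distorts library-size scaling.
3. If the mutant induces, verify with genome qPCR and a northern blot, since one nonreplicating inducer disproves a strict requirement.
4. Otherwise, treat dependence as confounded unless a nonreplicating infection reaches the viral RNA levels of inducing ones.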